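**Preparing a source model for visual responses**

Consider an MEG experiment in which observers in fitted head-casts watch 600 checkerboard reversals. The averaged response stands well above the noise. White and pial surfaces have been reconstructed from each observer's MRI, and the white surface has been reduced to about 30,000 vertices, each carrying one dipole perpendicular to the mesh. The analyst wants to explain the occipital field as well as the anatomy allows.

A quick analysis might restore full-resolution normals, find no improvement, and wrongly conclude that orientation is unimportant. Restoring or patch-averaging white normals rotates them only about 10°, beneath MEG's resolution of roughly 15°.

Link vectors differ by about 25°, enough to matter. Keep identical vertices when decimating both surfaces, orient each dipole along (p − w)/‖p − w‖ for paired pial and white positions p and w, and recompute the lead fields. Because the supporting evidence is limited, invert the same data both ways and look for a free energy gain above 3.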